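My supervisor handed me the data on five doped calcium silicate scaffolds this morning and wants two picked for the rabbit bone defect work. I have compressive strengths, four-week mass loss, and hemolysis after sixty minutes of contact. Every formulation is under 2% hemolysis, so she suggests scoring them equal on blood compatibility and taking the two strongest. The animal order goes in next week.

A shortlist drawn up today could send our most hemolytic formulation into rabbits. These silicates keep reacting with their medium, and five that look alike at sixty minutes might range from almost no lysis to heavy lysis a day later. Mass loss won't stand in for that measurement, since a fast degrader can still be the gentlest on cells.

So before ranking anything, I'll incubate all five with washed red cells at 37 °C for both 1 and 24 hours, in separate triplicates at one fixed loading, with several donors if possible. Each duration needs saline and water controls and cell-free scaffold blanks incubated just as long, or I'd blame the ceramic for ordinary overnight deterioration. After two spins, A is the 541 nm reading minus the 700 nm reading, less the blank. Hemolysis (%) is 100 × (A_scaffold − A_saline)/(A_water − A_saline).

I'll tabulate both times and weigh the 24-hour values against strength. Little is known about how widely late lysis occurs, and sealed tubes are probably harsher than tissue, so a bad result means follow-up before implantation.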